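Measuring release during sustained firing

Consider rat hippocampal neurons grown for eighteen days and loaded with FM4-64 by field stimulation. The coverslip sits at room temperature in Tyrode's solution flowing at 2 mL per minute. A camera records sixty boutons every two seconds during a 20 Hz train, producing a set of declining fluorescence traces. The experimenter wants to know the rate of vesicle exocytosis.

These traces can understate that rate. Perfusion removes only dye already in solution, whereas FM4-64 may remain bound long enough to return inside with the retrieved membrane. Fusion then produces too little dimming.

Record again with a β-cyclodextrin scavenger (Captisol or Advasep-7, starting near 1 mM) in the wash, the baseline and, above all, the entire train. Published experience is mixed, so confirm that FM2-10, which dissociates about thirty times faster, destains no faster in the same solution. Any remaining advantage means that clearance must improve before you interpret the decay.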